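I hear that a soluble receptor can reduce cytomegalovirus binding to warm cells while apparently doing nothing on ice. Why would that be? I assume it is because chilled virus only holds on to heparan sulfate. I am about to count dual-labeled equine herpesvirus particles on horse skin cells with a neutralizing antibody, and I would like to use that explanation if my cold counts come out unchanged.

PDGFR-alpha-Fc does halve cytomegalovirus retention on fibroblasts at 37°C, but the apparently normal cold binding rests on little, unmatched evidence. Heparan sulfate tethering is only one candidate explanation, alongside slower binding and degradation after attachment. Test your antibody using one stock and dose: 20 and 90 minutes on ice, and 20 minutes at 37°C with and without a 100-minute chase. Score envelope-free capsids separately for penetration. Report an immediate warm-only deficit as impaired attachment, and a chase-only deficit as later loss. If only the brief cold exposure differs, shorten your cold assay. If nothing differs, keep it.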